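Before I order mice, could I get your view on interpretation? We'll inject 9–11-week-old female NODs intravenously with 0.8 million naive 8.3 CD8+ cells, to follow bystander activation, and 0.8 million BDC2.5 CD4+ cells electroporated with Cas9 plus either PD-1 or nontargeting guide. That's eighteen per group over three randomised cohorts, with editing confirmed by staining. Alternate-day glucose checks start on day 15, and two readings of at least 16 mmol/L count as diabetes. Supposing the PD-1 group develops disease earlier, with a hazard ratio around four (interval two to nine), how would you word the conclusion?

Let's follow the cells in. The BDC2.5 cells experience the same electroporation in both groups, reach the pancreatic nodes, meet antigen and begin expressing PD-1 unless edited. The naive 8.3 cells also meet their own beta-cell antigen, IGRP, so they can become killers as well as reporters.

Could they create the difference? We give both groups the same number, so their independent contribution can't explain a fourfold hazard. They could obscure an effect by making everyone diabetic rapidly, but the supposed separation argues against that. If edited CD4+ cells help them more effectively, that is part of the effect we're testing, although we couldn't call their activation antigen-independent.

Now we follow the mouse through the unobserved first fortnight. Priming and infiltration take time, but a fast responder could become diabetic before day 15. We would record it late, which would tend to understate the acceleration rather than manufacture it. We should treat such cases as onset by day 15, and earlier checks would protect those animals.

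We can write: "In female NOD mice co-transferred with naive 8.3 CD8+ cells, PD-1 disruption in transferred BDC2.5 CD4+ cells accelerated diabetes relative to nontargeting controls (hazard ratio about 4, 95% CI 2–9)." That causal conclusion stands. Whether the 8.3 cells are required is a separate question, needing groups without them.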